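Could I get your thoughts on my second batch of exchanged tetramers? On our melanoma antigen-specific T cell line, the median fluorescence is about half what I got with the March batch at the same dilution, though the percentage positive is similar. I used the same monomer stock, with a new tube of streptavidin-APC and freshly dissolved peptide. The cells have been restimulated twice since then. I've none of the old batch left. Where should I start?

Start with the cells. Two restimulations can change TCR and CD8 levels, and both stay low for days after stimulation, giving just this pattern of dimmer staining with the same percentage positive. Thaw a vial from around March if you have one, rest it, and stain it beside the current line, ideally 10 to 14 days after stimulation. Measure CD3 and CD8 in a separate tube, and check that your APC settings and bead values match March. If the early cells are bright, the tetramer is fine.

Next I'd suspect the streptavidin-APC, since lots differ in concentration and brightness. Check whether the stated mass includes the APC, recalculate for four monomers per streptavidin, and add it in five to ten portions, ten minutes apart. Too much leaves you with partly loaded complexes.

Less efficient exchange comes third. Make sure the peptide dissolved fully in DMSO and is the same version as before, as native and anchor-modified MART-1 or gp100 peptides bind very differently. An exchange ELISA with known binder and no-peptide controls will check both loading and the stored monomer.

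Include a twofold tetramer titration in that first experiment. If more reagent restores the signal, just adjust the dilution. A low plateau on both sets of cells justifies remaking it with another streptavidin lot. If the positives still separate cleanly, this batch is fine for counting and sorting meanwhile.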